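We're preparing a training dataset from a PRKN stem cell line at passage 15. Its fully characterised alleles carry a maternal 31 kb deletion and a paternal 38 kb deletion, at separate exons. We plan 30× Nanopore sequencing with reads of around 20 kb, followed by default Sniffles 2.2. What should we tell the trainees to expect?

Two deletions and an automatic acceptance rule do suggest a familiar problem, in which real cases fail a test designed around ideal ones. Sniffles can call one deletion and drop a larger one on the other allele when uneven coverage pushes its depth ratio above about 0.66. With an unknown genotype, that is why a single call needs a depth plot, which also exposes uncalled gains, and a rerun with `--long-del-coverage 1.5`.

But that filter acts only on events over 50 kb. Both your alleles are known, and both deletions are below that size, so neither faces the test.

Tell the trainees to expect two heterozygous deletion calls, of about 31 and 38 kb, each supported by reads crossing its junction. Run the defaults as planned, and have them compare the reported breakpoints with the known ones.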